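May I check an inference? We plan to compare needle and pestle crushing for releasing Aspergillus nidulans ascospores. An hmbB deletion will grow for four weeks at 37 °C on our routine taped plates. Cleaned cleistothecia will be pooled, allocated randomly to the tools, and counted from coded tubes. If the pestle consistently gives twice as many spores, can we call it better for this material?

Counting bias is the obvious concern, but your coding covers that. You also have two groups sharing one growth condition, which can distort a ranking if their needs differ. Purifying ATPase variants without ADP, for instance, can make one seem inactive beside wild type, possibly because it is less stable.

That danger is real when hmbB deletions are compared with their parent. On taped or ordinary unsealed plates they stay nearly barren. With 40–45 mL per unsealed 9 cm dish, some perimeter cleistothecia reach normal size, probably through intermediate aeration, and fill over four to six weeks as viability declines.

Your groups, however, are random draws from one pool, so neither can have been better suited to the plates. Keep the tape, compare spores released per cleistothecium across replicate tubes, and adopt the pestle for this material if the difference holds.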